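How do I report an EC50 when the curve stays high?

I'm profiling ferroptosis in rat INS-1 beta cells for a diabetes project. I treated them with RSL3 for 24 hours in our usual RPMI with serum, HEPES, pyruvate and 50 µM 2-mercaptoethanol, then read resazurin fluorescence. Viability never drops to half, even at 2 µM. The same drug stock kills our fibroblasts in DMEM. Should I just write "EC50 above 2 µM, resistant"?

That bound holds for your medium, but leave out "resistant" for now. Mercaptoethanol can shield cells from RSL3. People tend to worry about it only with erastin, because it bypasses cystine import, but direct GPX4 inhibition can be masked too.

Seed two matched sets from one flask. At dosing, rinse both and restore mercaptoethanol to just one. Keep it out of the other set's drug dilutions as well. Run twofold steps from 2 µM to below 1 nM for 24 hours, and check that DMSO controls cope with the omission.

Give each medium its own vehicle wells and cell-free blanks, especially as thiols can reduce resazurin. Percent viability is 100 × (treated − blank) / (vehicle − blank). Report both curves. If only the set without mercaptoethanol falls to half, protection exceeds 2 µM divided by that set's EC50 in µM. Verify the death with 1 µM ferrostatin-1 rescue and BODIPY-C11 oxidation.

Experience with this effect is mixed, and beta cells may behave differently from neurons, so your paired plate is the deciding check.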